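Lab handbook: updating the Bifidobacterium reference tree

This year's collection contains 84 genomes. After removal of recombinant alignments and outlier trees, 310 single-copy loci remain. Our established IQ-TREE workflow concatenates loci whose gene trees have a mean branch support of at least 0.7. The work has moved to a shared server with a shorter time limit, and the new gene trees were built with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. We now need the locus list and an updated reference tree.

Branch supports come from testing each internal branch against nearby alternative arrangements, and their size depends on the program. A cutoff needs recalibration when it moves from IQ-TREE to FastTree, whose higher SH-like supports can let nearly every locus pass. These trees carry IQ-TREE SH-aLRT supports, so apply the usual cutoff.

1. Sum each tree's internal supports and divide by their number. Include zeros, because omitting them flatters poorly resolved loci.
2. Divide by 100, because IQ-TREE reports percentages, and keep loci scoring at least 0.7.
3. Inspect the score distribution and the fraction retained to see how selective the filter was.
4. Concatenate the retained loci and run IQ-TREE with model selection. Use several independent searches, since one can stop at a local optimum.
5. Compare the result with the tree from all 310 loci. This reveals which relationships depend on filtering, which does not guarantee greater accuracy.
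6. Record the program, models, cutoff and retained fraction so that next year's update is comparable.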